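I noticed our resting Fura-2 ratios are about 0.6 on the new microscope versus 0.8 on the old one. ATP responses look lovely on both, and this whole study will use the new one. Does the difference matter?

No, that difference doesn't matter for a study done entirely on the new microscope. The 340/380 ratio depends on the light source, filters, objective and exposure times, so identical cells routinely give different numbers on different systems. Both 0.6 and 0.8 are ordinary resting values, and your ATP responses show that the dye and optics are working. There's no need to adjust anything to match the old number.

A few habits will keep the new data comparable:

- Fix the objective, illumination intensities, exposures and camera settings now, and save them as a preset. Changing one channel alone shifts the ratio.
- Subtract background from each wavelength before dividing.
- Report ratios or changes from baseline, and avoid pooling them with values from the old microscope, since response amplitudes also depend on the optics.

You only need a calibration if you want to report calcium in nM, in which case measure it on the new system. Otherwise, carry on as you are.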